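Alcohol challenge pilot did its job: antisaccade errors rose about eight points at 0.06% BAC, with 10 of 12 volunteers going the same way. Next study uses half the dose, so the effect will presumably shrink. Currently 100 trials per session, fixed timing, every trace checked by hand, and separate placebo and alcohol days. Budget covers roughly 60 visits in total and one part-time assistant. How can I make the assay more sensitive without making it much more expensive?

I'd put the effort into more trials and a pre-drink baseline at every visit, since visits are your expensive part. Half the dose might give about four points. At a 20% error rate, 100 trials leave nearly six points of sampling noise in each person's alcohol minus placebo difference, and 300 cut that to about three.

Run around 28 people twice, in counterbalanced order, keeping four visits spare. That gives roughly 80% power for four points if the SD of the differences is seven. Check your pilot's SD: if it's near six, trial noise dominates and extra trials will help most. If it's much larger, people or days differ, and the baseline and consistent sleep, caffeine and time of day matter more.

At each visit, give 30 practice trials and 100 baseline trials, then three blocks of 100 with short rests, starting about 30 minutes after the drink. Take a breath reading around each block, because a low dose fades quickly. Analyse trials with a mixed logistic model that lets the alcohol effect vary by person, with baseline and visit order as covariates. Simply subtracting the baseline can add noise.

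Jitter the fixation period, say from 1 to 2 seconds, to discourage anticipation. If placebo errors were below about 10%, a 200 ms gap before the target will lift them off the floor, though try it on a few sober colleagues first. Otherwise, keep the task that worked.

Pay for the extra trials by automating the scoring. Validate it against your hand-scored pilot, then have your assistant review only flagged traces and a random 10%, blind to condition.

If you only need to detect an effect of alcohol, add a short prosaccade block for peak velocity and latency, which are precise and sensitive to sedation. If dose response matters more, test 20 people on placebo, half and full doses, accepting less power at the low dose.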